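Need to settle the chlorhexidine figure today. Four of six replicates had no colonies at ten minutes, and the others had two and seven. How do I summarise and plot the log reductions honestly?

Plot all six replicates individually, and show the four with no colonies as lower bounds on the log reduction. Skip the mean and error bars, since they would depend on whatever number you substituted for zero.

Take the detection limit as one colony in the volume plated, corrected for all dilutions, including the neutraliser. For example, plating 0.1 mL after a tenfold dilution gives 100 CFU/mL. With a control of 10^7 CFU/mL, your blank plates would be >5.0 log, two colonies 4.7 and seven colonies 4.2. Substitute your own volumes and matched controls.

Draw a dashed line at the maximum measurable reduction, with four open symbols side by side on it and two filled symbols below. If the controls differ, put each open symbol at its own limit.

The legend could read: "At ten minutes, no colonies were recovered in four of six replicates (open symbols, reduction >X log). The other two gave approximately Y and Z log, estimated from two and seven colonies, below the reliable counting range." If you need one summary number and the limit is shared, give the median as >X log.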